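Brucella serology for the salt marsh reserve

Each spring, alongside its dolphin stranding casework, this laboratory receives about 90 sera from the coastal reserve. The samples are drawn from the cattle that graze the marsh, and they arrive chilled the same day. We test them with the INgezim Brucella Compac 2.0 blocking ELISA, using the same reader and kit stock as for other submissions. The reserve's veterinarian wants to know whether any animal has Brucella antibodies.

1. Check the species on the submission form. Livestock dilutions give false positives when carried over to dolphins, probably because their concentrated serum blocks nonspecifically, so dolphin samples are provisionally run at 1:20. These sera come from cattle, for which the kit was validated, and the standard procedure applies.
2. Dilute the sera exactly as the insert directs for cattle. No preliminary titration is needed, and extra dilution could hide a weak positive.
3. Include the kit controls on every plate and confirm that they meet the insert's acceptance limits. Every result is calculated against the negative control, so a faulty control affects the whole plate.
4. Calculate percent inhibition as 100 × (1 − sample optical density / negative control optical density). Antibody in the sample blocks the kit's antibody, so paler wells give higher values.
5. Apply the usual 40% cut-off and report the results, because the manufacturer's interpretation holds for this species.
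6. Refer any reactor for official confirmatory testing, since a screening result alone does not establish infection.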